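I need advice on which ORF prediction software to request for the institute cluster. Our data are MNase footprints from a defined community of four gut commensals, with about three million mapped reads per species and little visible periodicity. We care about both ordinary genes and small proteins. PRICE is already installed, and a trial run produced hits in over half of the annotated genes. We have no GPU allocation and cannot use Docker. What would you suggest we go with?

I'd request REPARATION, with smORFer as a supplement for small proteins. REPARATION was designed for bacteria, trains on your own data, runs on CPUs and doesn't need clear periodicity. Ask for the Bioconda version that uses BLAST, which avoids Docker.

I wouldn't rely on PRICE here. It infers codon positions from footprint cleavage patterns, which MNase blurs. It also often calls short fragments inside bacterial genes, so hits in half the genes may mean far fewer were recovered whole.

1. Map to all four genomes together, discard ambiguous reads and then call each species separately. Check that your three million reads exclude rRNA and tRNA. If so, that's workable for reasonably expressed genes, though you'll miss weak small ORFs.
2. Pool replicates for discovery, then require support in the individual libraries.
3. Use smORFer's coverage-based steps and skip its periodicity filter. Check minimum lengths in both tools, aiming for about ten codons.
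4. Compare callers, including PRICE, on recovery of well-covered annotated genes. Even a tiny in-frame fragment shares its gene's stop, so also require gene and call to cover at least 70% of each other (bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed). That cutoff is a convention, so repeat with -f 0.01 and -f 0.9. If recovery drops steeply as you tighten it, look for fragments in a genome browser. Check proteins under 50 residues on their own and use known noncoding RNAs as a rough negative control.
5. Inspect novel candidates for coverage boundaries, a plausible ribosome binding site and conservation. Don't require a Shine-Dalgarno motif in Bacteroides or its relatives, which largely do without one.

DeepRibo is the best alternative and worth adding if you can request another package. Its pretrained model runs on a CPU and gives a useful second ranking, though its learned sequence signals may transfer poorly to Bacteroides. If your cluster permits Apptainer or Singularity, HRIBO packages it with REPARATION and quality control.

No caller will reliably resolve alternative starts or ORFs nested inside genes from these data. For those, you'd need initiation profiling, for example with retapamulin in susceptible species, or validation by tagging or targeted mass spec.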